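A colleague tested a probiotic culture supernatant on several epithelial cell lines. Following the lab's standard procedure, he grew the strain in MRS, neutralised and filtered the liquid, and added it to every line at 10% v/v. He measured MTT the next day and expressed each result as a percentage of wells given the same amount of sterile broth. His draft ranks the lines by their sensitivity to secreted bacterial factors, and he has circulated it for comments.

The ranking is not yet supported, because setting each broth control to 100% hides its condition. Around 3% MRS can cut the signal by half in BEAS-2B, while H69 requires roughly tenfold more. At 10%, some denominators may represent fairly healthy cultures and others barely surviving ones. Matching the volume and correcting the pH do not repair this.

He should first recalculate the broth wells as 100 × (broth − blank)/(untreated − blank). Any line well short of 90% needs lower doses.

For the repeat, every line should receive parallel twofold dilutions of supernatant and pH-matched broth, from 4% right down to 0.0625%, with higher doses added for hardy lines. Published guidance is sparse, so he must use his own assay conditions. He should then select a concentration at which broth leaves all lines near 90% or above, and rank their supernatant-to-broth viability ratios there.

The figure should show both curves relative to untreated cells. Coinciding curves demonstrate no toxicity from secreted factors. The 10% result can remain as a reference point.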